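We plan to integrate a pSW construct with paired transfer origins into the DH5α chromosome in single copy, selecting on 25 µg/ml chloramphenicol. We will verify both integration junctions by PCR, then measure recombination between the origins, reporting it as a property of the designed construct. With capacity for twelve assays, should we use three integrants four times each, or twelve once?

Integration at the wrong site is the usual concern, and your junction PCRs cover it.

What affects your replication more is that every isolate must first thrive under a demanding selection. That can enrich the same workaround again and again. Similarly, bacteria deprived of a mutation needed to use a nutrient probably accumulate compensating mutants when precultured with it, and then grow misleadingly well.

Your cells must resist chloramphenicol with one cat copy while carrying a difficult insert. Even twelve agreeing isolates could all represent an altered construct, whose behaviour you would credit to the design.

Specifically, routine doses can select host IS10 between the cat promoter and gene, probably increasing expression. The backbone acquires 1.3 kb, while insert and junctions remain correct.

Select at about 10 µg/ml from the first plate, checking that the parent cannot grow. Even then, most integrants may carry IS10, although evidence is limited, so pick generously. Screen each by PCR across the cat promoter, and spread your twelve assays over as many independent, normal-sized integrants as you recover.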